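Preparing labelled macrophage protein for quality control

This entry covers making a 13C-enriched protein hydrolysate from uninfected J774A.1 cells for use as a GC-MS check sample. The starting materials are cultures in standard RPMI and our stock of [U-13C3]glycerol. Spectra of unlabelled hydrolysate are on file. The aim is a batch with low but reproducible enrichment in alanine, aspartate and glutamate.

1. Expand the cells with glucose, because extended culture on glycerol alone damages them.
2. Wash, then add glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine. This is the decisive step. In Listeria-infected cultures of this line, even 2.5 mM glucose can eliminate host labelling, so spiking ordinary medium risks a healthy but unlabelled batch.
3. On the first attempt, also give tracer to a glucose-fed flask. The evidence is sparse and comes from infected cells, so the effect needs checking here.
4. Keep any replacement medium for the main batch glucose-free, and harvest after about six hours. The short exposure protects the cells. Check their viability against the glucose-fed flask.
5. Hydrolyse the protein, run GC-MS and correct for natural abundance, which would otherwise inflate a small signal. Calculate percentage excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the proportion with i of n carbons labelled.
6. Expect a few percent at most. If nothing appears, look for residual glucose, including that in serum, before extending the incubation.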